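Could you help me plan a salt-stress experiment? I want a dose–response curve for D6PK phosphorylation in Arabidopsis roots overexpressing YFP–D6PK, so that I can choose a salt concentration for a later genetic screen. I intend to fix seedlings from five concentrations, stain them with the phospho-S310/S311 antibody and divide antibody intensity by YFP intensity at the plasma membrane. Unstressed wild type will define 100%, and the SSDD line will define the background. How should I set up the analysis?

Your 100% reference is a place this antibody leaves blank. Untreated wild-type YFP–D6PK does not stain at the plasma membrane, whereas SSDD, your intended background, does. Neither result disqualifies the antibody, but your curve would be meaningless.

First give wild type 10 µM brefeldin A for 30 minutes, alongside mock-treated roots and treated d6pk d6pkl1 d6pkl2. Expect internal staining that follows YFP, with no gain in the knockout. That phosphorylation might arise during treatment, so use it to validate staining, and build your salt curve from phosphosite-to-tag ratios on blots with phosphatase controls.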